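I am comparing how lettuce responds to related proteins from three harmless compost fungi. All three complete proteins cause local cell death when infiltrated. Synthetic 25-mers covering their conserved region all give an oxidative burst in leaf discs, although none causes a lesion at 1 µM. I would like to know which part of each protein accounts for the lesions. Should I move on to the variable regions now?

Retest those exact 25-mers as purified carrier fusions first. A segment that gives only a burst as a free peptide can kill when fused, so moving on could mean abandoning the correct region.

Produce each in E. coli with an N-terminal His tag and maltose-binding protein (MBP), along with versions carrying four native flanking residues per side. Purify on nickel resin and retain the carrier. Dilute each full-length fusion over roughly 1 nM to 1.5 µM in lettuce, and pick a common molarity well above their half-maximal doses.

Infiltrate each segment's fusion beside its free peptide, its full-length fusion and identically prepared MBP. Follow lesions over days two to five in three independent experiments. This comparison is your own check on an effect known from only one protein family.

If a fusion kills, truncate it in that format and report the carrier and dose. Count the conserved segment as inactive at that dose only if its mass-verified fusion repeatedly behaves like MBP while a longer fusion kills.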